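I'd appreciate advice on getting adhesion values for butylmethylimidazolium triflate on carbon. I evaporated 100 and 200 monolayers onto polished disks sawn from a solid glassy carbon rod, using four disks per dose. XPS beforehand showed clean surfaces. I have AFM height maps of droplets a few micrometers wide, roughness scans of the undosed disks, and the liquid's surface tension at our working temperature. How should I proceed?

You can use the ordinary contact angle analysis on both sets. Such doses would be a concern on a thin film of evaporated carbon, which the liquid can peel back to expose the support even after a satisfactory XPS scan. Your disks came from a solid rod, so there is no film to peel and the underlying solid remains glassy carbon.

Level each height map using the area around the droplets. Choose round, separate drops clear of polishing scratches, and fit a spherical cap to each. With apex height H and footprint diameter D, the angle is θ = 2 arctan(2H/D). Discard scans in which the tip visibly dragged the liquid.

Next, apply the Young–Dupré relation, W = γ(1 + cos θ), where γ is your surface tension. Entering γ in mN/m gives W in mJ/m².

Calculate a mean for every disk, then give the average and spread across the four disks at each dose. State the temperature and roughness alongside, and report the result as the work of adhesion on polished glassy carbon.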